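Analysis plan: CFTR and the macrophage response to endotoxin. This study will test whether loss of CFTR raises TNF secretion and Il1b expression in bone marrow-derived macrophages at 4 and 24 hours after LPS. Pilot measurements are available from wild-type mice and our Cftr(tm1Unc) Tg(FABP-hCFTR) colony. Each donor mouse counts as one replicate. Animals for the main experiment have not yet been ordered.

The usual first step would be to size a larger cohort from the pilot. However, this strain's macrophages express its human rescue transgene, which may conceal an effect at any sample size. We will report the pilot cells as probably expressing human CFTR and base the primary comparison on transgene-free nulls versus wild-type littermates. Null cultures will enter the analysis only after RT-qPCR excludes both intact mouse and human transcripts, and an antibody recognizing both species detects no CFTR. Positive controls must work in every assay.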